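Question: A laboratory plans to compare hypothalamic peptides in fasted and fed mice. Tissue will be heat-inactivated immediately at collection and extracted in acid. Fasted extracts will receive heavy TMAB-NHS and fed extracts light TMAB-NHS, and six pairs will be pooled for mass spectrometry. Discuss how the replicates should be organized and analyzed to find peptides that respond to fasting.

Model answer: Postmortem degradation is the customary concern, but immediate heat inactivation deals with it.

The groups differ, however, in chemical handling as well as diet. A reagent added for one purpose may modify other susceptible sites, and the consequences are then attributed to the variable under study. For example, restoring copper and zinc to the enzyme SOD1 can also oxidize its cysteines. Its subsequent resistance to clumping is credited to bound metal, though oxidation may be partly responsible.

Here diet always travels with one tag preparation. If the heavy reagent diverts more of a peptide into side products, fasting will seem to lower it, and if the light reagent does, fasting will seem to raise it. Six pairs would repeat the error and make it look convincing.

In peptidase assays, impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys. This should be suspected in brain extracts, although its extent with these lots is unknown. The laboratory should reverse the tags in three of the six pairs, since a real change should follow diet and an artifact the tag. It should search for iodinated and cyanylated products and, by default, quantify no peptide containing Tyr, His or Cys, even in unmodified form. Because this sacrifices important peptides such as the enkephalins, it should also label identical aliquots of one extract with both tags, and lift the exclusion only if the channels agree and side products are negligible.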